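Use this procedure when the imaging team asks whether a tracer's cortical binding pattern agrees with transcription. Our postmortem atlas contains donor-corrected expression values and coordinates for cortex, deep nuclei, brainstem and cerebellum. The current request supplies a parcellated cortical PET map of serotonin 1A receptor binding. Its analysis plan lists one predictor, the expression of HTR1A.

Noncortical samples matter when gene weights are being learned against coordinates, because contrasts between structures help define the gradients. With one named gene, no weights are learned, so the ordinary cortical comparison is correct.

1. Select cortical samples now, since including other structures would answer a different question.
2. Average HTR1A within the PET parcels, first per donor and then across donors, so heavily sampled brains do not dominate.
3. Correlate expression with binding, and assess it with a spin test, because smooth maps often agree by chance.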